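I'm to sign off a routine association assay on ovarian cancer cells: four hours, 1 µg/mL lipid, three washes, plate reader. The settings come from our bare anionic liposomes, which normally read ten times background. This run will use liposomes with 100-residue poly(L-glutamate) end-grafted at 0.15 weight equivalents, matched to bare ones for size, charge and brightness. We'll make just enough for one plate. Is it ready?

I needn't fear that the coating dims the dye, because brightness is matched. What bothers me is borrowing a dose from an exposed surface for one covered in tightly spaced, end-tied chains. These probably swell into a brush that impedes cell contact, and none of our matching would reveal it. The poly(L-glutamate) could take away the binding on which our dose relies, leaving a faint plate and no material for a repeat.

In one ovarian line, this format brings association down about tenfold from bare, whereas laying the polymer over poly(L-arginine) brings it up about tenfold. Anchored hyaluronan can increase uptake in CD44-rich liver cancer cells, so a tenth is only my starting estimate for this particular graft. It predicts 1 + 0.1 × (10 − 1), or barely twice background.

I won't sign yet. I'll budget tenfold more lipid plus a pilot, with bare particles at 1 µg/mL and grafted ones at 1, 3, 10 and 20. After subtracting autofluorescence, I'll compare signal per dose in the linear range and choose a dose with acceptable viability and wash background. If none restores enough signal, I'll request bare or layered particles.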